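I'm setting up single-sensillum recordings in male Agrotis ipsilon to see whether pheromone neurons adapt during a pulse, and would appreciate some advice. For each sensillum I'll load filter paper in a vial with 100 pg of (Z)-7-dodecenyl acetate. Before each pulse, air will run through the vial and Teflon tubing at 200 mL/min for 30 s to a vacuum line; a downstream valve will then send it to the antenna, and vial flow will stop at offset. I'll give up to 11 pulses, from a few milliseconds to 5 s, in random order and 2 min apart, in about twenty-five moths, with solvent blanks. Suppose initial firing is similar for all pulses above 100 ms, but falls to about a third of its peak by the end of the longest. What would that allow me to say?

If I imagine wrongly concluding that these neurons adapt, with clean blanks throughout, my first suspect is a fading stimulus, since a blank says nothing about pheromone concentration. Could 100 pg run out? Each source sees about six minutes of airflow in total, so some loss is possible. But to fall even threefold within 5 s, it would have to decay so quickly that a 30 s flush would cut it roughly 700-fold, leaving almost nothing for later pulses. Similar initial firing across randomly ordered pulses argues strongly against that. Slow depletion of this low-volatility acetate would barely register within one pulse.

Next I wonder whether vapour accumulating while the flow is stopped could arrive as a concentrated burst, followed by a weaker stream. That would mimic adaptation nicely. However, the flush sends 100 mL to vacuum first, which should clear the headspace of a small vial several times over and condition the tubing. The pulse then samples an established stream. Any unconditioned surface beyond the valve would take up pheromone at first, making the concentration rise during the pulse and, if anything, hiding some adaptation.

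Finally, spikes can shrink during strong firing and slip below a detection threshold, which blanks would also miss. I would have to lose two spikes in three to explain the whole decline. That is unlikely at this modest dose and would be apparent in the raw traces.

I would therefore say that these neurons adapt during a sustained pulse, with firing falling by about two thirds within 5 s at this load. The similar initial responses support comparable stimuli and adequate recovery over 2 min. I could report the time course and late-to-peak ratio, though spike rates alone would not tell me whether the adaptation arises in transduction or in spike generation.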